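In budding yeast reporters, lengthening an mRNA's 5ʹ leader (the stretch before the start codon) from 50 to 500 nucleotides cuts translation about eightfold or only about twofold, depending on its design, even when it is predicted to be unstructured. Simply minimizing folding in one long leader and truncating it from the capped 5ʹ end can therefore exaggerate the cost of length.

The steep decline likely arises because that design accumulates short, repressive cytosine-rich motifs with length. Alternatively, each truncation puts a different sequence beside the cap, which could alter ribosome recruitment. Guard against both when building a length series.

1. Minimize predicted base pairing while excluding known repressive cytosine-rich motifs and upstream start codons, including at junctions. Recheck folding at every length within the whole mRNA.

2. Keep the first 50 nucleotides constant and extend the leader's 3ʹ end in 50-nucleotide steps up to 500, preserving the immediate start codon context. Combining motif exclusion with a fixed cap end gives the roughly twofold decline.

3. Tabulate motif counts and base composition against length. Count adenine-rich tracts too, since they can mildly enhance translation and might mask a cost. Twofold isn't established as the pure cost of length.

Different motif-free leaders can give similar output at 300 nucleotides, but check your own series with one extra construct. Independently design a motif-free leader as long as your longest, sharing only its first 50 nucleotides and start codon context, and compare protein output per mRNA.

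If the two differ, sequence contributes, so redesign the series and repeat the check. If the weaker leader is richer in cytosine, first try forbidding adjacent cytosines. This excludes the suspect motifs, but its benefit isn't established and it could enrich adenine. Before blaming particular motifs, mutate only those motifs.

If the two match, a length effect is more credible. Look for biases they share, such as adenine richness, and vary those at constant length before accepting it.

The shallow decline holds in both mating types. Beyond one reporter and laboratory strain background, neither decline is established. Because changing length always changes sequence, run the same-length check with other yeast reporters, yeast extracts, repeat spacers or truncated natural leaders. In mammals or plants, fix both ends and compare independent sequences without assuming that the same motifs matter.

Minimizing folding needs no initiation-motif filter when the RNA is never translated, or when samples share one identical leader and differ only in transcription. When leader length is the variable, fix the ends and test a second sequence before attributing any decline to length.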